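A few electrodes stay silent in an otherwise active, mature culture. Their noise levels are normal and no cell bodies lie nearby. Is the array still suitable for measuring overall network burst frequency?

Yes, the array is suitable. Electrodes mainly detect spikes from neurons within a few tens of micrometres, so silence with normal noise and no nearby cell bodies is expected. Network bursts involve much of the culture, and the remaining electrodes will capture their frequency well.

1. Let the culture settle for about ten minutes after moving it, then record for 10 to 30 minutes, or longer if bursts are rare.
2. Define active electrodes with a fixed rule, commonly at least five spikes per minute.
3. Detect bursts from the pooled spikes, basing any participation threshold, such as 25%, on active electrodes only.
4. Report the active electrode count alongside burst frequency.

When comparing sessions, record at the same interval after feeding, since a medium change can shift burst frequency far more than a few silent electrodes will.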